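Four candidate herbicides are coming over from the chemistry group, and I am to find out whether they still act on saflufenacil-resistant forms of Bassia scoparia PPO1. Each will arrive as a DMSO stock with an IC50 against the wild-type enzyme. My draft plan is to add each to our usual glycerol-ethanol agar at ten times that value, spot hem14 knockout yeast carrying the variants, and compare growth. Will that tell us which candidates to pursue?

It could make me discard a good one. A variant might grow simply because the compound does little on that agar, so I first need conditions that stop wild type.

Established herbicides show how much this matters. In this yeast, moving from pH 6 to pH 3 strengthens saflufenacil and weakens carfentrazone. Workable doses, 500 µM at pH 3 and 100 µM at pH 6 respectively, are hundreds of times their IC50s, if perhaps more than necessary. Surface-applied fomesafen fails at both pH values even at thousands of times its IC50. My candidates could resemble any of the three.

I'll mix each into agar at 0, 5, 20, 100 and 500 µM, at pH 3 and pH 6, holding DMSO constant. Every plate gets wild type, empty vector and, where available, a variant known to resist that candidate. Only complemented strains should grow at zero dose. I'll then choose the lowest dose, at either pH, that stops wild type and spares the resistant control. Without such a control, I'll confirm the calls enzymatically.

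Any candidate that never stops wild type goes to enzyme assays before I judge it.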